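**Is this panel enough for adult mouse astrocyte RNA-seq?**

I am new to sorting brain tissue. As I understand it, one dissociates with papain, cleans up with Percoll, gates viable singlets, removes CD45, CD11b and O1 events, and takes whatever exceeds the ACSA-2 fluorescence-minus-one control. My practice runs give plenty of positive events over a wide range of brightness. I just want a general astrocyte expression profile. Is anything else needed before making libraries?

That wide range of brightness is what catches my eye. It usually spans two populations: ACSA-2-high astrocytes and intermediate events containing debris and contaminants. Taking both adds endothelial and neuronal RNA, which your exclusion markers do not address. People often discount neurons because they survive digestion so badly, but a DNA-binding viability dye cannot flag a fragment that has no nucleus.

Leave your earlier gates in place and give each population its own ACSA-2 gate. Overlay them on forward versus side scatter, using their different distributions to refine the dividing line. Then **send only the high population for sequencing**. That alone can make both unwanted signals very low, without adding CD31.

Before committing samples, run qPCR on a strict sort, a broad sort and the starting suspension. Aqp4 should be enriched in the strict sort, with Snap25 and Pecam1 strongly depleted. If they linger, gate higher.

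Support comes from a small set of markers in adult whole brain, and dim astrocytes may be sacrificed, so repeat this check when changing age, region, enzyme or disease model.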